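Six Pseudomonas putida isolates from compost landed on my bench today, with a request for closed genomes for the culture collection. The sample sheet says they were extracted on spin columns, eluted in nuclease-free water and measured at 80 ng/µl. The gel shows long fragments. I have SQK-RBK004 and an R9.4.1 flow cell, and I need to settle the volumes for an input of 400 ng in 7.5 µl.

I will use the full 400 ng, which is 400 ÷ 80 = 5 µl of extract plus 2.5 µl of nuclease-free water. I would hold the extract to 2 µl if it were in Qiagen EZ1 elution buffer, since larger volumes of that reportedly inhibit rapid library preparation. These samples were eluted in water, so none of that buffer can reach the transposase. Cutting the volume would only give up DNA, and there is no buffer to exchange. I can set up all six tubes as the protocol describes.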